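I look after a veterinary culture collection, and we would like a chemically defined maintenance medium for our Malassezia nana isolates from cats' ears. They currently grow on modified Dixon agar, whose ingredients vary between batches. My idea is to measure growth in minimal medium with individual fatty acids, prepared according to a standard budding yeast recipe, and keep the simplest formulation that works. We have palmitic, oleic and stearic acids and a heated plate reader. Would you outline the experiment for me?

Settle the detergent before comparing fatty acids, because the wrong one could make a workable medium look impossible. Recipes for Saccharomyces synthase mutants often use Brij-58. Lipid-starved M. furfur and M. pachydermatis do not grow in it, even when given 1 mM palmitic or oleic acid, and weak growth under older protocols may reflect residual lipid. The same acids work efficiently in 1% Tergitol NP-40, which sustains no growth by itself. This rests on very few strains and is not established for M. nana, so the plan includes a check.

1. Obtain Tergitol NP-40, which is distinct from Nonidet P-40. Leave out Tweens, whose mixed fatty acids would defeat your purpose.
2. Harvest colonies into water. Shake about 5 million cells per ml in minimal medium, with no lipid or detergent, for three days at 33°C, provided your isolates tolerate that temperature.
3. Transfer a sample back to Dixon medium to confirm survival. The other two species resume growth in about a day, though yours may differ.
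4. Dissolve each acid at 10 mM in 10% Tergitol with warming, then filter. Make an equivalent palmitic acid stock in Brij-58, plus stocks of each detergent alone. Warm saturated stocks again before dispensing.
5. Test every isolate in both detergents with and without palmitic acid. Each well takes 120 µl of minimal medium, 15 µl of stock and 15 µl of starved cells. Include 2 g/l ox bile with Tergitol as a likely positive control.
6. Follow OD600 hourly for 72 hours, shaking at 33°C. Correct each supplement against its own cell-free well, and confirm growth microscopically, since palmitic and stearic acids can clump.
7. If Tergitol supports growth with palmitic acid and stays clear without it, use it to compare all three acids.

Should cells recover in Dixon medium but fail on palmitic acid, question the carrier before concluding that they need complex lipids. A chain that fails as a free acid may also be usable in another form, such as a phospholipid.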